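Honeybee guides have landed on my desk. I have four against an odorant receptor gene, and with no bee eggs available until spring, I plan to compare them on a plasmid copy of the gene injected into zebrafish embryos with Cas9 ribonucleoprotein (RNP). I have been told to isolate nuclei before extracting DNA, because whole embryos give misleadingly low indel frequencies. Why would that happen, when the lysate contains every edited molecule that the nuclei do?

It also contains everything unedited, and my PCR amplifies both. Indels arise mainly through nuclear repair, so the likely answer is dilution by cytoplasmic plasmid. Isolation should help equally if that background lies in yolk or outside cells. Whole zebrafish lysate does underreport plasmid editing, although I have that from hands-on experience in the field, without a documented comparison. I will inject 10 pg of plasmid and 3 fmol of RNP, homogenize at 24 hours, pellet the nuclei twice through 1 M sucrose, and rank my bee guides from that DNA.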